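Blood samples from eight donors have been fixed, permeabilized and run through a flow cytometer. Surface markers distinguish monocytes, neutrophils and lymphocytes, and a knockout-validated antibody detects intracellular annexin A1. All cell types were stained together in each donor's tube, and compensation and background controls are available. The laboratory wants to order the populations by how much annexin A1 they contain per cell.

A cell's background-corrected signal arises as A = kA × a × N. Here N is the number of target molecules, kA combines dye brightness and detector gain, and a is the fraction that the antibody binds. Knockout validation shows that the signal requires the target. It does not show that a is equal across populations, and fixation or binding partners could make it unequal.

The measured ratio between two populations is thus the true ratio multiplied by a1/a2. This factor can reverse their order, and it survives both normalization and additional donors.

A second antibody in the same cell gives B = kB × b × N. Dividing A by B cancels N, and scaling by medians removes the gains:

d = log2(A/median A) − log2(B/median B) = log2(a/b) + constant.

Differences in d therefore reveal differences in detection, whatever the true abundance. This leads to the following procedure.

1. Co-stain several donors' cells with a second antibody from another host, preferably against a separate epitope. Titrate both, compare with single-antibody tubes to detect competition, and exchange fluorophores.

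2. Gate on the independent surface markers and subtract each population's own background.

3. Calculate d for clearly positive events, taking medians across all such events in each tube. Plot it by population and against forward scatter, a rough guide to size. A separation of one unit means twofold disagreement. Base confidence intervals on donors, and do not rely on pooled correlation, which can conceal a small discordant population.

4. Rank the populations with each antibody, and cross-tabulate any low, medium and high gates. Accept differences that share a direction and greatly exceed the disagreement.

5. Resolve conflicts independently, for example by mass spectrometry of sorted cells. The ratio a/b cannot identify the faulty reagent, so neither averaging nor choosing the brighter signal is justified. Until then, report labeling with the named antibody and note that it may reflect detection.

These safeguards are reasoned rather than validated, and the frequency of the problem is unknown. Agreement strengthens a ranking without proving that signal is proportional to abundance.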